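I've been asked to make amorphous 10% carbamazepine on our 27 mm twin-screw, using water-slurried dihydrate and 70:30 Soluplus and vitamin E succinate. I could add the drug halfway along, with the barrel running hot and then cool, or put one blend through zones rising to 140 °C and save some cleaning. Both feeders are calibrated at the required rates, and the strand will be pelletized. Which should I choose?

Dosing a minor ingredient accurately would be the usual concern, but the calibrations cover that. I'm more interested in what surrounds the drug at the moment it changes. A solid that has just lost its structure won't stay that way for long, and unless a fluid carries its molecules apart, they pack together again.

Dehydration at 40–80 °C probably gives me such a solid. In a single blend it would sit among barely softened polymer grains and recrystallize at 85–90 °C. I'd find crystals and be tempted to blame the loading.

So I'll add it halfway. The polymer and plasticizer get two kneading blocks at 140 °C, and the barrel drops to 60 °C for the drug port onward. The hydrate goes into that cooled melt with a 90° block directly after the port, since without mixing even 4% drug can recrystallize. These settings belong to an 18 mm machine, and ours may shed heat less readily. I'll confirm that the melt arrives at no more than about 70 °C before starting the drug feeder, then inspect the first strand under polarized light.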